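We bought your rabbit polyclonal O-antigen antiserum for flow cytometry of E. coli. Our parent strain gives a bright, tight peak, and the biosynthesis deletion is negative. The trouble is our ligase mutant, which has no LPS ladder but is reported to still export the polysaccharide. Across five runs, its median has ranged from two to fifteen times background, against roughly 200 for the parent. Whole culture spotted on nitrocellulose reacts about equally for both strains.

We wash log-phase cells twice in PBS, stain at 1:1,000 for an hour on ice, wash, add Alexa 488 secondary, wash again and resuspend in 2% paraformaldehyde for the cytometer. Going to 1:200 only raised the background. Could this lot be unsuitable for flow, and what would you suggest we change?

The lot is very unlikely to be at fault, since your bright parent and negative deletion show that it works in flow. Most likely, the mutant's polysaccharide, with no link to lipid A-core, is washing off before you fix. A whole-culture spot includes released material, so it would still react strongly. Alternatively, much of the polymer may remain periplasmic, where antibody cannot reach it in intact cells.

1. Fix before washing. Pellet once, resuspend at 2 × 10^7 cells/mL in PBS with 0.5% formalin (about 0.2% formaldehyde), and agitate overnight at room temperature, then wash and stain. Formaldehyde probably crosslinks loose capsule in place through free amino groups, and polyclonal binding can survive this. Check your O-antigen structure, since polymers without free amines may not benefit. Compare with an unfixed aliquot for all three strains, and keep fixation if the mutant becomes brighter and steadier while the deletion stays negative.
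2. Locate the antigen. Dot blot equivalent amounts of filtered culture supernatant, each wash, and washed cells, both intact and lysed. Signal in the supernatant or washes indicates shedding, while signal mainly after lysis suggests an internal pool.
3. Reduce handling. Use one wash per step, spin at about 3,000 g for 5 minutes, and resuspend without vortexing. Precomplexing the primary with a fluorescent anti-rabbit Fab can remove another wash.
4. Return to 1:1,000, since extra serum only adds background.

Weak live staining alone doesn't mean the capsule is absent. If fixed cells stay dim and the antigen is mostly in the medium before washing, low surface staining is the correct result. In that case, compare cell and supernatant fractions by serial dilution dot blot or inhibition ELISA, as undiluted spots can saturate and hide differences.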